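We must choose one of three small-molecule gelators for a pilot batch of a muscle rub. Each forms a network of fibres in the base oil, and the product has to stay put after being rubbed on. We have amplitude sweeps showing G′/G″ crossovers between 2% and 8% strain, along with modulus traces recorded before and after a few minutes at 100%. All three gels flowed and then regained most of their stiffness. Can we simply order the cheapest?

The choice depends on stiffness after rubbing, so consider what produces those traces.

G′ reflects a connected network of fibres. To make that network flow, you need only disconnect it in enough places. Much of it probably survives and reconnects at rest, whereas severely broken fibres cannot readily rebuild. Both states give G″ > G′, so that inequality cannot show that the network was destroyed. A gel can flow at 100% strain and heal almost fully, yet regain only around a tenth of its stiffness after several hundred percent.

Now, shear strain is displacement divided by thickness. Sliding a finger just 1 mm over a 0.2 mm film imposes 500%. Your measurements must therefore reach much further, which leads to this procedure.

1. Sweep each gel from 0.01% to 1000% at 1 Hz. Choose a probe strain that is linear for all three, typically 0.01–0.1%.
2. Record a stable baseline, G′₀, on a fresh sample. Apply 100% for 3 minutes, then probe for 30 minutes. Repeat in increments of 100% up to 700%.
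3. Since damage accumulates, always use the original baseline: recovery = 100 × recovered G′ / G′₀.
4. Since later steps inherit earlier damage, also test fresh samples at 100%, at 700% and where recovery fell to about half. Run three or four cycles of 10 minutes of breaking and 50 minutes of recovery. Match all settings, lengthening every recovery if G′ is still rising.
5. Since slip, edge fracture and ejection can imitate damage, inspect the edge and confirm low values with roughened plates.

Report mild and severe recovery with their strains and durations, and buy the cheapest gelator that holds up in the severe test. Evidence for the size of this effect is thin, so treat 700% as a starting upper limit and let your fresh samples decide.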